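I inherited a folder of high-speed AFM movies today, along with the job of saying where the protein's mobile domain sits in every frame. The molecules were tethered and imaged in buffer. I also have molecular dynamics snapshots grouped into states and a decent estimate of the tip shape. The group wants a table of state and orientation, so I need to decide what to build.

I can't assume the protein held still between lines. Static templates would chase ragged edges and could pick wrong states, even with my known tip and tight tilt limits. So I'll render snapshots row by row, independently jittering the starting pose for each row, at least as roughly as my movies suggest. On those images I'll train a network to output the state and the clean picture. Orientation comes last, from fitting just that state's central structure to the denoised frame. Real-data evidence is slim, so I'll cross-check populations independently.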